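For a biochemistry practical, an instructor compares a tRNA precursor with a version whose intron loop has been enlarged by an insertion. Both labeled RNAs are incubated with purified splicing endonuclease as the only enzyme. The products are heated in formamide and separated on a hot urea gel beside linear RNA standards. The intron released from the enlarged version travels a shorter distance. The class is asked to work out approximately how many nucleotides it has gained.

Distance can be converted to length when samples and standards have comparable shapes. That condition can fail once an intron is ligated into a circle, which may stay folded in urea and shift with no change at its junction. This reaction contains no ligase, so the introns remain linear and the standard derivation holds.

Each nucleotide contributes one negative charge, making charge per unit length nearly constant. Separation therefore comes from the gel mesh, which hinders longer unfolded chains more. Over a limited range, the resulting distance d is approximately linear in the logarithm of length N:

d = A − B ln N.

Take two standards that bracket the introns, with lengths N1 and N2 and distances d1 and d2. Subtracting their equations eliminates A:

B = (d1 − d2) / ln(N2 / N1).

An intron at distance d then has length

N = N1 exp[(d1 − d) / B].

Check the calibration with a third standard, calculate N for both introns, and subtract. The difference estimates the nucleotides gained and can be compared directly with the designed insertion.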